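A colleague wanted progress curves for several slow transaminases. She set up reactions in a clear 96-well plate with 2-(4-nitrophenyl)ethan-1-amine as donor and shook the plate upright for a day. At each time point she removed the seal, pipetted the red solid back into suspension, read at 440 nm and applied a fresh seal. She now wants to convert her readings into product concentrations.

Those readings are only semi-quantitative, because an opaque suspension scatters light however well it is mixed. She should repeat the run, sealing the plate tightly with optically clear adhesive PCR film and shaking it upside down with the liquid touching the adhesive. The precipitate then collects on the film as a transparent layer that can be quantified. At each time point, she should turn the plate upright, read at 440 nm through the attached film, and invert it again. Replacing the film would discard the accumulated signal. Identically handled pyruvate standards, reacted to completion, convert absorbance into concentration.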